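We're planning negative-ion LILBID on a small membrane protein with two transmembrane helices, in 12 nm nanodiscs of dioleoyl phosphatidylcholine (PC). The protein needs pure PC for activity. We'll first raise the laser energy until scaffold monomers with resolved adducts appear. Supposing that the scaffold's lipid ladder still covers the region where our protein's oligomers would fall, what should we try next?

Best answer: Most people would suspect too little laser energy, but resolved monomer adducts would show that you're already breaking the discs.

You want to reduce sticking while one chemical group has to stay. It's easy to assume that a group with little bonding ability is already the cleanest choice, and that small adjustments will finish the job. But attachment probably depends more on the main contact surface, so a mild-looking group guarantees nothing.

Your scaffold chiefly contacts tails, which may explain why PC is retained as heavily as anionic lipids. That might suggest shorter chains, but here you need a particular fact: PC barely responds to them. A chain swap alone would probably waste a preparation.

Dioleoyl PC, phosphatidylglycerol (PG) and phosphatidylserine all leave about twenty lipids, and dipalmitoyl or dimyristoyl PC leaves nearly as many. Short saturated PG roughly halves the count, but your protein rules it out. That leaves scaffold size. Try 8 nm discs of dimyristoyl PC, which carry four or five fewer lipids than their 12 nm counterparts. Check homogeneity by size exclusion, run empty discs to see whether the ladder clears your region, and confirm activity in the smaller disc.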